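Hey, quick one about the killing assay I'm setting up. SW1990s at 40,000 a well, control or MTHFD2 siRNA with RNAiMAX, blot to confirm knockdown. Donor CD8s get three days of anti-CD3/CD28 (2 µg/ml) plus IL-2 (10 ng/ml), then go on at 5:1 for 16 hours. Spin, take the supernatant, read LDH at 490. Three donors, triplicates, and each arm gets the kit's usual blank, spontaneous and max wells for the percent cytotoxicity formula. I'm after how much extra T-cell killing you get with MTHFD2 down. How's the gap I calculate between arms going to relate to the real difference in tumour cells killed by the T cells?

On the face of it, the gap in percent cytotoxicity is the extra fraction of tumour cells that the T cells lyse when MTHFD2 is down.

What could undo that is the knockdown harming the SW1990s by itself. MTHFD2 supports nucleotide synthesis and redox balance, so those wells might have fewer or leakier cells, and LDH looks the same whatever released it. But to be counted as T-cell killing, that leak would have to go unsubtracted, as it would if both arms shared the control arm's reference wells. Yours each have their own. The knockdown spontaneous wells capture siRNA-only death over the same 16 hours, and its max wells account for any change in cell number or LDH content.

With made-up numbers, say max is 100 in both arms and spontaneous release rises from 10 to 20 with knockdown. If T cells kill 30% of the remaining cells in each, you read 37 and 44 after the usual subtraction of T-cell background. The formula gives 27/90 and 24/80, both 30%, so even doubled background death creates no false gap.

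So the obvious reading holds, and your gap should track the real difference in the fraction killed, within assay noise. Average the triplicates, take knockdown minus control for each donor, and report those three paired differences. A result of 45% against 30% would mean about 15 more cells killed per hundred targets.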